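Dear colleague,

Anything that circulates and gets cleared can lose all trace of an event while the harm remains. After a toxic dose, a mouse's blood may carry heart-injury markers for a day or so, then look normal when the animal finally sickens, probably because leakage has eased and the markers have cleared. Someone sampling only then would acquit the compound.

That brings me to your proposal.

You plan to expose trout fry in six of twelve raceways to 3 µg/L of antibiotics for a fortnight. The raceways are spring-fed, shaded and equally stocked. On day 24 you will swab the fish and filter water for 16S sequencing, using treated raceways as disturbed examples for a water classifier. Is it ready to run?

Your only sample comes from a flowing medium, ten days after the stimulus ends. The water stands in for blood, and the spring probably does the clearing. I suspect your disturbed examples would look like controls, leaving the classifier to learn raceway quirks.

With carp, water can lose the signal within a week while skin stays altered, and low doses can need two weeks to show. The evidence is slim and trout may differ, so check. Before starting, add water collections at baseline and on day 14, with the drug still running. Compare each date with its own controls, treating raceways as replicates. Call the day-24 water disturbed only if it still diverges, even if every swab shows a change.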